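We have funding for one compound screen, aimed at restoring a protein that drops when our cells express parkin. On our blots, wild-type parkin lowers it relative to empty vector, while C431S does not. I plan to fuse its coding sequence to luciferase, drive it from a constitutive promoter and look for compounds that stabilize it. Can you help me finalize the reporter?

Your reporter would miss parkin's effect if that effect is transcriptional, and C431S cannot exclude this because it can impair repression too.

First put an N-terminal nuclear export signal on wild-type parkin. Confirm redistribution, then compare endogenous target protein and mRNA against vector and equally expressed wild type. Protein loss without mRNA loss favors your stability reporter. Recovery of both favors a promoter reporter. This test is not widely validated and can mistake nuclear degradation for repression, so measure the protein's half-life before committing the money.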